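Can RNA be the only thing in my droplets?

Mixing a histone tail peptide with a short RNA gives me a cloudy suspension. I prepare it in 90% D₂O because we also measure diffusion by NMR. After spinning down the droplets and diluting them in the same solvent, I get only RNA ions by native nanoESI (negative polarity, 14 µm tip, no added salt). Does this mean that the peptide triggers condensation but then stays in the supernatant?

Your spectrum cannot show that. Negative polarity, a wide tip and mostly D₂O are just the conditions under which a peptide can disappear while RNA persists. Its intensity apparently gets shared among so many sodium adducts that none clears the noise.

Repeat the preparation in H₂O, changing nothing else. If peptide peaks return, that points to solvent suppression. To see more from your existing sample, use a tip opening of around 1 µm. Adding ammonium acetate or raising in-source activation helps too, though recovery is incomplete and activation may split complexes.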